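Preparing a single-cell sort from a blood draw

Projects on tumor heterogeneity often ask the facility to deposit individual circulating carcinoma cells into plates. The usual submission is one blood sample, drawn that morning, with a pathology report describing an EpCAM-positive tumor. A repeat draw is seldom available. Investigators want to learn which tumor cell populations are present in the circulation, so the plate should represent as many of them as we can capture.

1. Use neither CD45 depletion beads nor a CD45-negative sort gate. Both risk losing tumor cells that display CD45, which leukocyte vesicles can deliver. The loss might be a third, but varies enormously.
2. Label the blood today, since the CD45-positive fraction shrinks in culture.
3. Combine CD3, CD14, CD16, CD19, CD20 and CD56 in one detector to identify leukocytes, dropping CD56 for neuroendocrine tumors. Assign separate detectors to CD45, EpCAM, viability and nuclear dyes.
4. Select viable, nucleated singlets, including small ones. Define EpCAM positivity against healthy blood and fluorescence-minus-one controls to limit false events.
5. Deposit every lineage-negative, EpCAM-positive cell, recording CD45 merely as a label. This rescues cells that ordinary sorts lose.
6. Give lineage-positive, EpCAM-positive events their own plate. Some are tumor cells bearing CD3, CD14 or CD16, so withhold judgment until they are checked.
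7. Image for attached leukocytes and, where possible, look for copy-number alterations absent from the patient's white cells, because these gates have unproven purity. Collect spares, as most cells may fail sequencing quality control.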